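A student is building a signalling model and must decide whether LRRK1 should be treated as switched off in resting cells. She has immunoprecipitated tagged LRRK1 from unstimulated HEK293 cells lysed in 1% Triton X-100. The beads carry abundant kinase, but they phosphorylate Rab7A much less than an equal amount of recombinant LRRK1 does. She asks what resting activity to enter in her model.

**Most people would first enter a value near zero. Why is that premature?**
Triton yields weakly active LRRK1 even when recovery is normal, so the value may reflect extraction.

**How should she get a better estimate?**
She should repeat with 0.3% CHAPS or 1% digitonin and Triton-free washes, expecting activity nearer the recombinant standard. Because evidence is limited, she should run Triton alongside.

**Should her cellular phospho-Rab7A blots switch too?**
No. Triton suits that readout, whereas the gentler detergents solubilize only about half as much Rab7A.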